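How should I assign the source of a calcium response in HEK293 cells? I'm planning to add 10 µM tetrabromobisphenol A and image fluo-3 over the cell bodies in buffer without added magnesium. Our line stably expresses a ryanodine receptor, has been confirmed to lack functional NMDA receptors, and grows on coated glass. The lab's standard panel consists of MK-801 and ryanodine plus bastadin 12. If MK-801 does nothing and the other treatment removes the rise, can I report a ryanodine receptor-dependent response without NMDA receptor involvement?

Run the imaging panel as planned, and report that outcome just as you propose.

An unchanged trace with MK-801 can mislead in cultured neurons that carry working NMDA receptors. There, a compound can drive calcium entry through those receptors while the signal in the cell body appears to come entirely from stores. Your line has been confirmed to have no functional NMDA receptors, so there is no such entry for the microscope to overlook.

The ordinary procedure will do the job.

1. Load the cells with fluo-3 AM, wash them, and allow time for the ester to be cleaved. Keep loading and acquisition settings the same for every group.
2. Pretreat separate coverslips for five minutes with vehicle, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, or the two treatments together. Match the solvent concentration throughout.
3. Record a steady baseline, add the test compound, and keep recording for at least five minutes. Include your usual solvent-only additions for each pretreatment.
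4. Outline the cell bodies, subtract background, and calculate 100 × F/F₀, where F is fluorescence at a given time and F₀ is the mean baseline fluorescence.
5. Read the values at one and five minutes, so that you capture both the early and the sustained response. Compare each group with its solvent-only counterpart.
6. Average the cells on each coverslip and repeat on independent platings, using the platings as your replicates.

In the methods section, cite the existing characterization of the line, since that is your strongest ground for excluding NMDA receptors. The MK-801 result would simply agree with it. If ryanodine plus bastadin 12 removes the response, write that the calcium rise in these cells depends on ryanodine receptors and does not involve NMDA receptors.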